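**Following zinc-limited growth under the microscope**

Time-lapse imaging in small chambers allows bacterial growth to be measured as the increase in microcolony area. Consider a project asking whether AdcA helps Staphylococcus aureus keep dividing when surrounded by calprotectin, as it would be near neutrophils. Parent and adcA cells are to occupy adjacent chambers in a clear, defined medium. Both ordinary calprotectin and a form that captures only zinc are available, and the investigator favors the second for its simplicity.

The chambers should receive wild-type protein. Removing calprotectin's multi-metal site changes which metals surround the cells, whatever instrument records their growth. In broth assays of strain Newman, this alters the answer: an adcA mutant grows less well than its parent with zinc-only protein, although the two are indistinguishable with wild-type. Whether the same split appears in a defined imaging medium is not established, so agreement between the proteins cannot be presumed either way.

Image both strains at a range of wild-type concentrations. Include cells lacking both AdcABC and the Cnt system, since one route can conceal the other's contribution. Express each strain's growth relative to its protein-free chamber, and divide the mutant's value by the parent's.

Before substituting the variant, test the two proteins in parallel at an identical concentration that partly inhibits growth. Unequal mutant-to-parent ratios mean that the reagent is shaping the conclusion. Describe variant chambers as their own metal environment, and draw statements about native calprotectin from the chambers that contain it.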